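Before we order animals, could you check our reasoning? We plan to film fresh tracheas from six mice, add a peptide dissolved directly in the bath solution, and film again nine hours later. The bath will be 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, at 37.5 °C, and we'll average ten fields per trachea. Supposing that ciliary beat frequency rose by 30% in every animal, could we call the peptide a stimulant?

Most people would first ask about a solvent effect, but dissolving the peptide in the bath itself disposes of that.

What troubles me is that every treated measurement is also a late measurement. Such a design assumes that an isolated tissue, left alone, would give the same answer hours later. If it has a trend of its own, the trend appears in every replicate, and consistency merely makes the wrong explanation more convincing. Your six tracheas could agree beautifully with a peptide that does nothing, so that result would not establish stimulation.

In fact, 30% is about what untreated tissue should give you. Your solution sustains beat frequency in fresh mouse trachea for twelve hours, despite having no added calcium, magnesium or buffer, but the rate creeps upward by roughly a third. No one knows why. You can't flatten it by withholding glucose, since the cilia then slow, and serum-supplemented L-15 gives a rise too.

The evidence for the size of this drift is thin, so don't subtract a standard figure. Measure it in a nine-hour pilot, with L-15 and 10% fetal bovine serum alongside, and check pH and viability. Then divide each trachea between peptide and plain bath, film both pieces at the start and at nine hours, and count only the extra rise in the treated piece as stimulation.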